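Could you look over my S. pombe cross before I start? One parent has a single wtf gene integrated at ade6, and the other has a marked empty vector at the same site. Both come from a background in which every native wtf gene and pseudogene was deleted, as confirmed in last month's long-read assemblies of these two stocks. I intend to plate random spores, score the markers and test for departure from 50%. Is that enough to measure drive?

Go ahead with the cross and analyze it as you propose. Related stocks can mislead when gene conversion has copied part of a driver into a paralog, creating an antidote that rescues driver-free spores. That is the usual reason to sequence close paralogs in both parents. Your parents have no other wtf sequences, so there is nothing to convert and no paralog to screen.

Set up several independent matings, remove vegetative cells, and score a few hundred spore colonies from each. Calculate T as the number carrying the wtf gene divided by the total scored. Give a binomial confidence interval, test against one half, and check that the replicates agree. Run a control cross with empty vectors in both parents, carrying the same markers, to confirm that the markers themselves segregate evenly.

If T exceeds one half and the control is even, report drive. The fraction of driver-free spores killed is then k = 2 − 1/T. If transmission is even, report no detectable drive in this background, with the interval showing how much you could have missed.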